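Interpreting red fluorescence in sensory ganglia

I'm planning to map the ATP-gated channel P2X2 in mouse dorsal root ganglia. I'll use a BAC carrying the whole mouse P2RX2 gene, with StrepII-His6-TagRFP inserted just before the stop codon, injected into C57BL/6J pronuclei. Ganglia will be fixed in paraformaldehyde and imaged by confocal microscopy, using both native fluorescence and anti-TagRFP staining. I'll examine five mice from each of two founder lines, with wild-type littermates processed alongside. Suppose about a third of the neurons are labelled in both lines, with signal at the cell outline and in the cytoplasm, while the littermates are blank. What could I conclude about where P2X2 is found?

Your littermates deal with the most obvious alternative. Paraformaldehyde adds background, sensory neurons contain fluorescent lipofuscin, and antibodies can stick nonspecifically, but all of these would also appear in wild-type ganglia. Fixation can dim TagRFP, but the antibody gives you a second way to detect it.

The BAC could drive expression in the wrong cells, depending on where it integrates. However, two independent insertions would have to produce much the same error, which is unlikely with the gene's surrounding regulatory sequence present. Labelling in a subset of sensory neurons also fits the known biology of P2X2.

The tag deserves a little more thought. It sits on the cytoplasmic tail, where it could affect trafficking, and TagRFP can persist in lysosomes after its partner is degraded. Anti-TagRFP would detect that remnant too. Together with the extra gene copies, this could inflate the cytoplasmic signal. It would not readily explain the outline signal or label neurons that never made the fusion, and an internal pool is expected for a channel being synthesised and shipped along axons.

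You could therefore reasonably conclude that P2X2 is expressed in roughly a third of dorsal root ganglion neurons, with the tagged receptor at or near the plasma membrane and tagged material also inside the cell body. That is good evidence for the native receptor's cellular distribution. The images would not establish the native surface-to-interior ratio or show that the channels at the outline are functional.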